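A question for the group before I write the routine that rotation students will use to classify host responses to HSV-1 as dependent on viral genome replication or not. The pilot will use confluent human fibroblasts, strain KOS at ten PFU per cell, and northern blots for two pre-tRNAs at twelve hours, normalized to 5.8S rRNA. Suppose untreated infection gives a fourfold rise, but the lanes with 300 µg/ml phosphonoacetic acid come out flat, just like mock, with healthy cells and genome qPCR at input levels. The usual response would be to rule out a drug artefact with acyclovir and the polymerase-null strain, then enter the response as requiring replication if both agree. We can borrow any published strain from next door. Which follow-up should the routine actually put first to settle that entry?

Healthy cells argue against toxicity, and genomes at input show that the block worked. Ten PFU per cell should infect nearly everything, and stable 5.8S rRNA is unlikely to shift enough to hide a fourfold rise. Phosphonoacetic acid could still affect pre-tRNAs directly, and acyclovir and the polymerase-null would address that.

But what else separates your blocked infection from the untreated one? Besides lacking new genomes, it is held in an early pattern of gene expression, with little true late protein and fewer templates for making other viral products. Acyclovir and the polymerase-null produce essentially the same state. All three could therefore agree whether the response needs genome replication itself or just enough of some viral activity that this state fails to supply. Their agreement would clear the drug while leaving that question open.

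I want a strain that separates those explanations. One that replicates DNA but makes late proteins poorly could help with mechanism, although neither outcome would show whether the rise can happen without replication. The more direct challenge is a virus that makes no new genomes but stalls somewhere else. An ICP4-null does that, expressing very little early or late protein while overproducing the other immediate-early proteins. These include ICP27 and ICP0, which extensively alter host gene expression, so a response is plausible, though I wouldn't forecast one.

If that mutant raises the pre-tRNAs with genomes still at input, replication is not strictly required, however many polymerase blocks come out flat. If it stays flat, we learn less, because it might simply lack the inducing protein.

I would put the ICP4-null first, at matched multiplicity beside wild type and mock, using your existing northern and genome qPCR. Include the polymerase-null on that blot to cover the drug artefact. A rise with either mutant earns the entry "can occur without genome replication". If both are flat, enter "blocked when replication is prevented, possibly through late gene expression". I'm fairly confident that this order is more informative than starting with a second polymerase inhibitor.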